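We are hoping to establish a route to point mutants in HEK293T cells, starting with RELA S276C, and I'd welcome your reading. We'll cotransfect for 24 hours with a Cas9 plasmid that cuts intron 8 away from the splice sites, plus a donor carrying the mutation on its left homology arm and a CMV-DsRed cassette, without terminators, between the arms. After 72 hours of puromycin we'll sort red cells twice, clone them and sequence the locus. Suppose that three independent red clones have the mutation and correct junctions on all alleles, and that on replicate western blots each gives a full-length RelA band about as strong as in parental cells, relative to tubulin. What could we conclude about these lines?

My first question is whether the cassette disturbs the gene around it. CMV-DsRed adds roughly 1.3–1.5 kb to the intron, which is under a minute of extra transcription at about 2 kb per minute. With no terminator and the splice sites intact, it should be removed with the intron. Cryptic splicing or interference from CMV could divert some transcripts, but a loss large enough to matter, say half, should weaken the full-length band, and it hasn't in three clones. Transcripts starting at CMV could run into downstream exons, but ribosomes would meet DsRed and its stop codon first, so I would expect little truncated RelA.

Next I wonder whether that band could be wild-type protein, since the blot cannot distinguish serine from cysteine. Growing one cell to a million takes about 20 doublings, diluting inherited protein roughly a millionfold even without turnover. HEK293T cells are roughly triploid, so an overlooked allele could supply about a third of the RelA, but here all alleles carry the mutation and correct junctions. Neither source is a credible explanation.

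Finally, I consider whether the blot could conceal a difference. Tubulin saturates easily, and ordinary westerns can miss changes of roughly 20–30%. Provided the exposures are in the linear range, that limits the precision of the comparison without hiding a major loss.

I would conclude that you have three independent RELA S276C lines with all alleles edited, expressing full-length mutant RelA at approximately parental levels. The retained cassette does not substantially impair steady-state expression, so the route has worked at this locus and the lines are suitable for functional studies. What S276C does to NF-κB signalling remains to be measured, ideally alongside a cassette-bearing clone that retains serine 276.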